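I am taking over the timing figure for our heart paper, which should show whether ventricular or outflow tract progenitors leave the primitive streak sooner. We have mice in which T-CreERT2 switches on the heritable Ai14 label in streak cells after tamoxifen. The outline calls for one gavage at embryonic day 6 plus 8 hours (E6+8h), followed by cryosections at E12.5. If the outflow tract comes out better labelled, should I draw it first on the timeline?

These labels accumulate in T-expressing cells for as long as tamoxifen is active, which is a day or more. In our cross, an E6+8h gavage ends up covering most outflow and atrial muscle, against about a third of ventricular muscle. Yet ventricular progenitors go first, so my timeline would be inverted.

I need to find which tissue drops out first as dosing gets later. I'll time pregnancies from two-hour matings and assign each mother one slot: E6+8h, E6+21h, E7, E7+7h or E7+11h. The dose is 0.08 mg per unit body weight, which I take to mean per gram. One extra mother gets vehicle, and I'll score labelled muscle fractions at E12.5.

My benchmate asks, "How much can you trust that, and what if the groups blur together?"

It works for ordering heart cohorts in these mice. E7+11h dosing spares the ventricles entirely while still marking some outflow and atrial muscle, averaging a fifth or less. It never isolates the early cohort. If groups blur, I'll inspect the vehicle hearts for leakage and compare developmental stages, since embryos of one age vary. I'm booking all five slots, with parallel litters for staging at each.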